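A hasty reader takes the cleanest fit to a brain spectrum for the most accurate. Yet when the model omits macromolecules, the component for the transmitter GABA can spread, probably taking in their signal. Little is left unexplained, but the estimate is probably too high.

Scoring a rat's satiety as waiting time per gram eaten also omits things, namely baseline waiting and food already in the gut. Small meals consequently seem too potent. Both estimates apparently carry what their models excluded.

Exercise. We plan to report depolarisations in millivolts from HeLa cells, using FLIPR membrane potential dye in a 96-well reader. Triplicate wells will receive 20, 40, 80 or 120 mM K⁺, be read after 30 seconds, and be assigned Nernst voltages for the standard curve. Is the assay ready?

Solution. Not yet, because the model sets some contributions to zero untested, and any that exist will distort its free parameter. Other ions are the omitted macromolecules or leftover food, and dye sensitivity is the estimate. Here omission exaggerates the voltage span, so sensitivity would come out low and depolarisations high.

Nernst fits above 10 mM can approach clamp within about 10%, but K⁺ dominance cannot be presumed. Run a pilot, subtract background, and regress ln(F/F0) on ln K⁺ with an intercept. Compare the slope, the dye's apparent charge magnitude, with 0.7. One or more suggests underestimation, while well below 0.6 may mean twofold or greater overestimation. Plate-reader background can also alter slopes, so settle a low value by measuring the K⁺ responses electrically.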